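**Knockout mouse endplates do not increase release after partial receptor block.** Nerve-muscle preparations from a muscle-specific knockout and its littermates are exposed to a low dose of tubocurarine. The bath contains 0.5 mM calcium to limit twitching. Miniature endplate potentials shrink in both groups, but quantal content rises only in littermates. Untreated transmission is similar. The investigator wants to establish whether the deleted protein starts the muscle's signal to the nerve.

**Possible cause.** Potentiation may have been triggered but cannot be expressed in low calcium. Muscle-restricted deletion and a normal baseline do not exclude this. The precedent comes from one fly pathway, so check it directly in mice.

**Action.**

1. Most importantly, retest both genotypes, with and without antagonist, at physiological calcium, about 1.5–2 mM. Keep magnesium fixed and prevent contraction identically in all groups. Use two-electrode voltage clamp to avoid nonlinear summation.
2. Divide mean evoked current by mean miniature current. Compare this quantal content with untreated values for the same genotype and calcium, and reassess baseline release.
3. If compensation reappears, test 0.7 and 1.0 mM.
4. Apply antagonist in low calcium, raise calcium with antagonist still present, and record immediately, because induction is fast. Run littermates alongside to validate the exchange.

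**Interpretation.** Full compensation straight after the exchange favors intact induction with calcium-sensitive expression. Failure at every concentration, while littermates compensate, shows a requirement over that range without identifying the stage. Until retested, report only that potentiation was absent at 0.5 mM.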